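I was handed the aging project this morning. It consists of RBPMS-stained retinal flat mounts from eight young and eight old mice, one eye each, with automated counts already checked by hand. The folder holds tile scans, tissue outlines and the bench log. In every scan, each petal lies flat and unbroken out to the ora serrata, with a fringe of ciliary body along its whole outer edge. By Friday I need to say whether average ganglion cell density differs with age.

Can I simply divide each count by its mount's area? That goes wrong when dissection takes different amounts of periphery from different retinas. The edge has few ganglion cells, so a trimmed mount looks denser while its total falls, and I would have to compare only a disc-centered region that all the mounts retained.

But these petals all reach the ora serrata, which is where the neural retina ends. No periphery has been lost, and each outline already encloses the same anatomy, namely the entire retina. Cropping would only throw away peripheral cells that belong in the answer.

So I will do the ordinary calculation. I will take the tissue area at a consistent scale, leave out the empty wedges of the relief cuts, and divide the full count by that area. That gives one density per mouse, and I will report the difference between ages with a confidence interval. Totals and areas will go in the same table, since an older, larger retina could spread the same number of cells more thinly.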